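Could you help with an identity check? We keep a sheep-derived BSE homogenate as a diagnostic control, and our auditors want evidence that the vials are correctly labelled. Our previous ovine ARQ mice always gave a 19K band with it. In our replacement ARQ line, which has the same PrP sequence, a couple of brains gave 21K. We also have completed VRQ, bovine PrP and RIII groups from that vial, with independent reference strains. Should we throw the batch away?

First compare how efficiently that vial transmitted across hosts, because BSE should do worse in VRQ mice than in both ARQ and bovine PrP mice. Your 21K brains alone do not justify disposal. Authentic BSE can produce them, and your old line's uniformity does not predict its replacement.

1. Drop negatives lost before day 100. Multiply each line's positive fraction by the score for its positives' mean survival: 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer).
2. Blot all positive brains singly, comparing 19K, 21K and mixed counts with references in that same line.
3. Look for mainly diglycosylated PrPSc in the bovine PrP group and 19K in RIII mice.
4. Accept the label as supported if the ranking and blots both fit BSE. Hold the batch if they disagree or transmission is poor throughout.

This guidance rests on sparse goat data, so check it against an independent sheep BSE reference. Low titre may upset the ranking, and these checks cannot certify freedom from admixed scrapie.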